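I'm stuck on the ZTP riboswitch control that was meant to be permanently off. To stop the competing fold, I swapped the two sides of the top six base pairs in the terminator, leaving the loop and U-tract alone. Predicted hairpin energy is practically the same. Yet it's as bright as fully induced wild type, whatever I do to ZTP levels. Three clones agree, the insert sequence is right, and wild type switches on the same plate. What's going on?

My best bet is that the swap has broken termination. Flipping as few as four pairs at the loop end can impair a terminator despite unchanged pairing, GC content and U-tract. The reason is uncertain, but predicted energy only describes the finished hairpin, which has to fold in the brief time polymerase spends at the U-tract. I'd consider these causes, in order:

1. The hairpin itself terminates poorly. Go back to the native stem and flip fewer pairs.
2. The new sequence pairs with something upstream, trapping the RNA before the hairpin closes. Fold the whole leader at increasing lengths to look for a partner, then choose substitutions that avoid it.
3. Less likely, you created a promoter that bypasses the terminator. Look for a new −10-like element and disrupt it.

To separate them, test the native and swapped terminators without the upstream aptamer, keeping both stem arms and the U-tract intact. If both are dim, upstream pairing is responsible. If only the swapped one stays bright, remove its intended promoter. Going dark then means a poor terminator, while staying bright means a new promoter.

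To rescue your design, add flips one pair at a time, separately from each end of the segment shared with the competing fold. Keep the smallest mutant that stays off at high ZTP and terminates like wild type without the aptamer. Two or three flips may do, though your terminator's window could differ.

If you just need an off control, I'd return to the wild-type terminator and mutate a conserved ZTP-contacting base outside it. This switch terminates by default, so losing binding should hold it near uninduced levels. Build two such mutants now, with the native terminator-only construct as your fallback.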